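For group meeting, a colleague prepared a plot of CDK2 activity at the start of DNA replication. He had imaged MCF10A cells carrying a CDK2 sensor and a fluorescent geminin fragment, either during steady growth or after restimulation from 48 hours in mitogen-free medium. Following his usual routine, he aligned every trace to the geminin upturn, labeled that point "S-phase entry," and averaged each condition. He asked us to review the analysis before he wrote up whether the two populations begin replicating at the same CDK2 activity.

A geminin trace turns upward because APC/C-Cdh1 stops marking the fragment for destruction. DNA synthesis is a separate event. The two happen at about the same time during steady growth, but MCF10A cells coming out of starvation take roughly another hour to incorporate detectable EdU, even though the fluorophore needs time to mature. His plot therefore compares cells that are starting replication with cells that are about an hour short of it. An apparent difference or agreement in CDK2 activity could come from that mismatch.

The review recommends realigning each condition as follows.

1. Estimate onset, t0, by fitting F(t) = a + b·t + c·max(0, t − t0) near the start of the sustained increase. Keep this detector for calibration and analysis alike, as the lag depends on how onset is called.
2. Image fresh restimulated and steadily growing wells in parallel. During the wave of S-phase entry, label with EdU for 10–15 minutes, fix straight away, and link each nucleus to its movie.
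3. Sort cells into 20–30 minute bins by the interval between onset and fixation, aiming for more than 50 in each.
4. Plot median EdU against that interval for each condition. Its lag, d, is where the curve leaves the reporter-low G1 level for good.
5. Read CDK2 activity at t0 + d. Give time to entry after restimulation as t0 + d − release time.

He should confirm that steady growth gives d close to zero and that replicates agree. A log-scale plot of single-cell EdU can expose early starters hidden by the median, although very slow synthesis may still be missed.

For the meeting, he can shift the restimulated alignment point one hour later and say that this is provisional, or relabel the existing axis as time from APC/C-Cdh1 inactivation. Support for the hour is narrow, and it describes a population. Later cycles, other reporters and other lines need their own measurement.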